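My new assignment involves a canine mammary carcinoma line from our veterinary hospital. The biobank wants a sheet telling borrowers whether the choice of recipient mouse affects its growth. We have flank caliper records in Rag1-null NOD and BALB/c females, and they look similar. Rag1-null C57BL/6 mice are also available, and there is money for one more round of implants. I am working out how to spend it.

I must split every strain at random between the flank and the fourth mammary fat pad. Spending everything on more flanks would sharpen an answer that applies to one location, while borrowers may use either. With human breast cancer cells, strain effects can surface only under the skin, and a stromal gene effect only in the fat pad. Neither location can stand in for the other. That knowledge rests on a single human line, so I cannot assume how dog cells will behave.

I will reserve a few animals to pilot dose, timing and variance, then implant age-matched females of all three strains from one suspension. I will calculate length × width²/2 and compare tumors before they pass roughly 500 mm³. My model for log volume will include strain, site, time and their interactions, with mouse as a random effect. The strain-by-site term tests whether the host difference depends on location.

The sheet will list strain ratios and confidence intervals separately by site. Wherever I find no difference, I will state the site, dose and time alongside it.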